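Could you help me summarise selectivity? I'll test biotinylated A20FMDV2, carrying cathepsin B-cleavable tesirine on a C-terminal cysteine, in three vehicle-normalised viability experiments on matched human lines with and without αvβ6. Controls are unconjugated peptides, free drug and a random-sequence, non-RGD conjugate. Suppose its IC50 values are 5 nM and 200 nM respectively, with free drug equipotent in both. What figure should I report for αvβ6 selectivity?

The straightforward figure is the ratio of IC50 values, 200 nM without αvβ6 divided by 5 nM with it, or 40-fold.

Attaching a bulky linker and drug could in principle change what the peptide recognises. However, if the conjugate had lost αvβ6 binding, or entered mainly through something both lines share, the matched lines would respond similarly. They differ 40-fold, and equal sensitivity to free drug rules out the positive line simply being easier to kill. The C-terminal attachment also lies away from the central RGDLXXL binding motif. Any modest change in binding is already included in your ratio, because you are measuring the finished conjugate.

Report approximately 40-fold selectivity for αvβ6-expressing cells in the viability assay (IC50 5 nM versus 200 nM). Calculate the ratio within each of the three experiments, give the geometric mean with its confidence interval, and show the free drug ratio of about one and the peptide and random-sequence controls alongside it.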